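At a glance, you might approve a computer model of urea because its energy-minimized crystal has nearly the correct dimensions. With parameters from the LigParGen tool, you would be wrong. The lattice loses its order when simulated at room temperature, probably owing to exaggerated charges.

You might equally pass a mutant worm embryo because its gut nuclei sit where normal cell rotation would put them. Membrane labels can reveal that the cells themselves never turned. Both judgements let correct geometry vouch for behaviour that nobody has tested.

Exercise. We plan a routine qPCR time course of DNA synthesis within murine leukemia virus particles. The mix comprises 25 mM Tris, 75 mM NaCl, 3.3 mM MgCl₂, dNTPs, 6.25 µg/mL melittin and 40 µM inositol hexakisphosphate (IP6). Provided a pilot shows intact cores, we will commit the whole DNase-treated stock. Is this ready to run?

Solution. The decision rests on form alone, which can be preserved under conditions too poor for function. Intact cores, like the tidy lattice and the nuclei, would give false approval, and the stock would be spent on weak reactions.

The plan needs changing, because efficient synthesis here requires millimolar ribonucleotides besides IP6 and dNTPs. The reason is unknown, and GTP, UTP or additional IP6 will stabilize cores without meeting the need. Add neutralized ATP or CTP at 6.7 mM. Run the pilot for ten hours at 37 °C, and proceed once late DNA clearly exceeds that in a ribonucleotide-free control.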